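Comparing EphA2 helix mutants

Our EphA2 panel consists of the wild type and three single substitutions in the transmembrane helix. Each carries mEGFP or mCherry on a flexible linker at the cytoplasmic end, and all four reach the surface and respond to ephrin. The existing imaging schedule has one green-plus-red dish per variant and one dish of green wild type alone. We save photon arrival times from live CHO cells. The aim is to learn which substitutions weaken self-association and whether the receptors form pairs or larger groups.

The schedule contains four different donor constructs but measures only one of them without acceptor. A helix substitution can come with a donor lifetime shift as large as the quenching we want to measure, even with a distant tag and a normal ephrin response. How commonly this happens, and why, is unsettled.

1. **Expand every session to eight transfections plus a non-interacting membrane control.** Each variant needs a green-only dish and a green-plus-red dish. Otherwise, a longer baseline passes for weaker association and a shorter one for stronger association.

2. **Inspect the green-only dishes first, keeping compartment and settings constant.** Sequence any construct that falls outside replicate scatter and take its emission spectrum. If the spectrum has moved, the old crosstalk, detection corrections and Förster radius need rechecking. A common baseline is acceptable only after you show agreement much tighter than the effect of interest.

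3. **Compute E = 1 − τDA/τD from each variant's two dishes.** Both lifetimes must be amplitude-weighted, with τD from the green-only dish. Never rank raw lifetimes, since they mix baseline with transfer. Suspect the reference if E is negative.

4. **Vary donor to acceptor from 1:1 to 1:40.** Measure expression, because DNA ratios only approximate it. Stay at low surface density and compare with the membrane control, because chance neighbors also accept energy.

5. **Pool membrane photons and form ε(t) = fDA(t)/fD(t) from that variant's normalized decays.** Per-cell averages discard the necessary shape. Fit (1 − Σxᵢ) + Σxᵢ exp(−kᵢt), allowing for instrument response and using the fewest components the residuals permit. Each xᵢ is a donor fraction transferring at rate kᵢ, and the plateau represents donors without detectable FRET.

6. **Graph Σxᵢ[kᵢτD/(1 + kᵢτD)]/Σxᵢ against acceptor fraction.** Dimers add active donors at roughly constant efficiency. Climbing efficiency, with crowding ruled out, points to larger groups, although their exact size depends on the model.

7. **Cross-check by co-immunoprecipitation.** A receptor that loses some FRET may still form pairs.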